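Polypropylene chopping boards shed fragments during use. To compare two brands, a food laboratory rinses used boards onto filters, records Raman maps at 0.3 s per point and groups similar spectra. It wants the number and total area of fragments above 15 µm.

**Why might these maps mislead?** Weak spectra go unassigned, especially at edges, so fragments shrink or vanish. Perhaps half the number and two thirds of the area could be lost.

**What should the laboratory do instead?** It should outline particles in darkfield photographs, validate the outlines against hand-marked images, and identify each particle with a central spectrum of about 20 s. It then counts confirmed fragments and sums their optical areas.

**Is the loss universal?** No, findings vary, so check by dividing mapped area by the optical area of confirmed fragments.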